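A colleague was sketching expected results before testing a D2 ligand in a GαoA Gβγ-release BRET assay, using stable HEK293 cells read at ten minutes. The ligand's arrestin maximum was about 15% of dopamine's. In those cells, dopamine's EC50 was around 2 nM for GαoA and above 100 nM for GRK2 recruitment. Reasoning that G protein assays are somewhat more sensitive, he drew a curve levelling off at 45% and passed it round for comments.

Redraw the curve to plateau at 95-100% of dopamine. Dopamine's large potency shift indicates many spare receptors, so even weak activation can saturate the sensor, and a moderate upward adjustment falls far short. A full curve would establish neither high efficacy nor bias. Rank efficacy with Gαi1 or arrestin, and test bias by comparing operational-model transduction coefficients, log(τ/KA), between pathways after subtracting dopamine's. Because laboratories report mixed results, check with aripiprazole on the same plate. If this weak agonist also matches dopamine, the plateaus cannot rank efficacy.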